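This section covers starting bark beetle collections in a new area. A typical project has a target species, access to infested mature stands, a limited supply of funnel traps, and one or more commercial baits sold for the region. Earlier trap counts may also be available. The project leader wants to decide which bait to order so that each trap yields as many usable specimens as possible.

1. Obtain or measure the local population's pheromone profile and build matching blends. This matters most because established regional products can be mismatched. For New Brunswick spruce beetles, expect MCOL, seudenol and spruce terpenes without frontalin to yield several times the Atlantic lure's catch.
2. Test your blend with and without the best-known component, alongside commercial baits. Changing one ingredient reveals its contribution.
3. Use ten randomized complete blocks, identical host terpenes and spacing of at least 15 m, to limit confounding and interference.
4. Total each trap by species and sex, including predators, since baits also attract unwanted insects. Remove a lost collection's date across its block to keep exposure equal.
5. Fit count ~ lure + (1 | block) as a Poisson mixed model. Check overdispersion, which exaggerates significance, before likelihood ratio testing and Tukey contrasts.
6. Divide the target by catch per trap for the scarcer sex, because that quota fills last.
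7. Repeat the comparison when moving regions, as evidence that gains transfer is thin.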